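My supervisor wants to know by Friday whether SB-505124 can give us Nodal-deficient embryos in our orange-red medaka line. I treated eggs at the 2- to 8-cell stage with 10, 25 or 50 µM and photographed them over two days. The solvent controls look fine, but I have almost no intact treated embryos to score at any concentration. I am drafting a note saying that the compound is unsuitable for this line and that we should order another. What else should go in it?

That note would blame the compound for losses that probably reflect when it was added. Every group began during cleavage. That timing suits zebrafish, but medaka treated before the blastula stage reportedly disintegrate, so your series never tested the useful window.

Before ordering anything, grow a fresh clutch at 28 °C without inhibitor, leaving the chorions intact. At roughly 6–8 hours after fertilization, pick embryos that are visibly at stages 10–11. Transfer them, before they gastrulate, into 7.5 µM SB-505124, made with 3 µL of 10 mM stock in 4 mL. Keep them in it and follow them beside solvent-treated siblings to about 45 hours. You are looking for intact embryos with somite loss and severe central nervous system defects, many of them cyclopic. List disintegration as a separate outcome.

This condition has not been established across strains. If it disappoints, cross several starting stages with several concentrations, and take the stage that preserves survival with the lowest dose giving consistent defects. Only then can you judge whether the compound suits your line.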